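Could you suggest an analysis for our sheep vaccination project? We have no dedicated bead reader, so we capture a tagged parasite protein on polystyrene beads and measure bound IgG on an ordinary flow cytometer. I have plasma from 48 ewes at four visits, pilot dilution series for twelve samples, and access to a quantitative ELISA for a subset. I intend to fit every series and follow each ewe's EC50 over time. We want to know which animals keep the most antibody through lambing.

Start by plotting the twelve pilot curves together in their measured fluorescence units, without converting them to percent of maximum. Polyclonal samples on beads can level off at heights that are orders of magnitude apart. EC50 locates only the midpoint of each curve, so a ewe's entire curve could sink tenfold between visits while her EC50 stayed the same.

1. Make sure the pilot covers weak and strong responders. Eight fourfold dilutions from 1/25 give a useful range. Put distinguishable antigen-free beads in every well, and keep the cytometer settings fixed.
2. Judge the overlay. If the curves share a plateau and mainly shift sideways, keep your EC50 plan. If their heights differ widely, use the readouts below and do not fit a common top. Dilute further any strong samples that pile up at a bead or detector limit.
3. For each series, subtract the antigen-free signal and calculate the area under the curve (AUC) against log dilution, with identical limits for all samples.
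4. Also calculate log(antigen-bead signal / antigen-free signal) at one dilution that gives nearly maximal signal and tight replicates. Try 1/100 first, because more concentrated plasma can be noisy or suppress the signal through a prozone effect. A reading on a sample's own plateau can still reflect its antibody level.
5. Titrate one positive plasma pool on every plate, so that you can separate assay drift from waning and calibrate against a reference standard if one exists.
6. Calculate the Spearman correlation of each readout with the ELISA, and look for flattening at the strong end of the scatterplots. If the single dilution does as well as AUC, use it for the remaining samples.

The evidence for this approach comes from one assay format, and the reason for unequal plateaus is unsettled, so steps 2 and 6 are your test of it on a cytometer. Good agreement lets you rank the ewes, but a halved signal need not mean half the antibody.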